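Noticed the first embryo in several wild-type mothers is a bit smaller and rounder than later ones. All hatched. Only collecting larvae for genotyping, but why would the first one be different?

That's normal for a hermaphrodite just starting to reproduce. The first oocyte in each gonad arm forms right after the switch from making sperm, while the germline is still growing, so it probably receives less cytoplasm before ovulation. With two arms, you may see two such embryos per mother.

The roundness probably follows from the size, since a smaller egg is squeezed less by the reproductive tract while its shell forms. Occasionally the spermatheca also pinches off a little of the oocyte, with a similar result.

Since they hatched and egg size doesn't alter genotype, those larvae are fine to use along with the rest.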